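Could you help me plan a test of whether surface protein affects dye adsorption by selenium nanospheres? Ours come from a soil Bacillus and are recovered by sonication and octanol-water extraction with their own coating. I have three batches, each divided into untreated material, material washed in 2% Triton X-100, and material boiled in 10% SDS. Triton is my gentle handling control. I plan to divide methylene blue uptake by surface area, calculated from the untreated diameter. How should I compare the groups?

Establish what each wash did before normalizing, because clumping can change accessible surface and masquerade as a protein effect. Your Triton control may be the most aggregated group, despite losing less of its lipid-rich cap. After SDS, diameter may remain similar or increase as cap comes off. That conflict is unexplained and occurs even within a strain. Experience differs among laboratories, so test your own batches in triplicate.

1. Give all portions two water washes. Measure diameter, polydispersity and zeta potential in water, and inspect several electron microscopy fields for clusters.
2. Separately, assay lipid, protein and carbohydrate on pelleted, resuspended particles, keeping the supernatant apart. Using amounts per milligram of dry particles, calculate fraction removed = 1 − treated/untreated.
3. Report dye uptake per milligram, comparing treatments within each batch. An aggregate's hydrodynamic diameter will not give you its accessible area.
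4. Plot uptake against both composition and aggregation.

If both changed, you cannot assign the difference to protein alone. SDS may also remain in the cap and attract your cationic dye, so do not call that group bare.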